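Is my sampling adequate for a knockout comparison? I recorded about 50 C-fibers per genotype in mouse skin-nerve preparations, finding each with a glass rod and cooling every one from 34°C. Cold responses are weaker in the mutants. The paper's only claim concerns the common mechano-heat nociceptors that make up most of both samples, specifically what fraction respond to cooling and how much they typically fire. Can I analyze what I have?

Go ahead with your existing sample. Rod searches of this size cause trouble when you want to describe all the cold sensitivity left in the skin, because a rare, strongly firing class can escape them. That question would call for an additional search with ice.

Your claim covers only common mechano-heat nociceptors, which a rod finds readily, and you cooled them all from one baseline. Divide responders by mechano-heat units tested in each genotype, give confidence intervals, and compare spike counts and peak rates. Keep the conclusion worded for that fiber type.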